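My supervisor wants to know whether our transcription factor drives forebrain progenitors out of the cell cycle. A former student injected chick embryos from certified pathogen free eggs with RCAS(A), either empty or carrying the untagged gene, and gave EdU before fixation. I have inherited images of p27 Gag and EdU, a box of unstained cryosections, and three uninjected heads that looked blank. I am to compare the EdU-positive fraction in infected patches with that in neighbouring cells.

Gag staining in a chick embryo can come from its own endogenous proviruses as well as from RCAS. This is common in certified flocks, differs between flockmates and can look just like a small clone. The three blank heads therefore cannot validate the patches in my images. If I count endogenous patches as infected, I will mix ordinary cells into the treated group and could dilute a real effect. If those patches lie in regions that divide at a different rate, I could also create a false one. The empty-vector embryos cannot correct this, because each has its own pattern.

So the cells must be classified again before I count anything. The vector has a subgroup A envelope and the endogenous loci are subgroup E, which gives me a way to do it.

1. I will incubate spare paraformaldehyde-fixed sections with chicken anti-subgroup A antiserum overnight at 4°C, starting at 1:5000, and detect it with fluorescent anti-chicken IgY.
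2. Since this reagent has little published support, I will titrate it on known infected and uninjected tissue, with a secondary-only control for embryonic IgY. I will search more uninjected heads for Gag-positive regions, which should be envelope-negative.
3. If that fails, I will switch to an in situ probe against the subgroup-specific regions of gp85.
4. I will develop EdU on the same sections and outline envelope-positive patches with the EdU channel hidden. Cells with Gag alone will not count as infected.
5. I will check adjacent sections for the transcription factor, because envelope does not prove that the insert is expressed.
6. For each embryo, I will calculate the EdU-positive fraction in envelope-positive cells and subtract the fraction in envelope-negative neighbours from the same zone. I will then compare those differences between gene-carrying and empty vectors, treating embryos as the replicates.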